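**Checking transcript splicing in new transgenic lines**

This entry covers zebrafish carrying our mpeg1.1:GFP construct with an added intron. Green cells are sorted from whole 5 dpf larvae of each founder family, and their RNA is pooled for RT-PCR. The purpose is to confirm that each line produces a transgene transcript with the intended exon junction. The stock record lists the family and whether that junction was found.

Whole-larva mpeg1.1 sorts mislead when their RNA is attributed to macrophages, because metaphocytes, neutrophils, dendritic-like cells and NK-like cells also use this promoter. Here the result concerns the construct, and any cell transcribing it supplies suitable material. An ordinary GFP sort is sufficient.

1. Dissociate each family separately and keep the cells cold, so that the RNA stays intact and traceable.
2. Set the gate against nontransgenic larvae and collect live GFP-positive singlets, which enriches for the transcript.
3. Extract RNA and treat it with DNase, because genomic copies would resemble unspliced message.
4. Prepare cDNA alongside a control without reverse transcriptase to reveal any remaining DNA.
5. Amplify across the intron with construct-specific primers. Include plasmid as an unspliced size reference and water to detect carryover.
6. Sequence the product of the expected spliced size, since a gel can miss a junction shifted by a few bases, and enter the result in the stock record.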